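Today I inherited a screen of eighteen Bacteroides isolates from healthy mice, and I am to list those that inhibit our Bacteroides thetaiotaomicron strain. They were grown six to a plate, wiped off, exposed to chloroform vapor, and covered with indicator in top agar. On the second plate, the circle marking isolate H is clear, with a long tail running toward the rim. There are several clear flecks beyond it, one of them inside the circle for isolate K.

Tails and flecks can arise when a peptide diffuses poorly, stays on the surface, and is apparently dragged along by the top agar. If I simply scored each circle, I might credit K with something H made. Nor should I write off the flecks as phage.

K stays unresolved for now. I will regrow all six isolates on separate plates, add an unspotted control, and look for inhibition that returns in any shape. Since transport is only an inference, I will also pour duplicates from opposite sides and see whether the tails follow.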